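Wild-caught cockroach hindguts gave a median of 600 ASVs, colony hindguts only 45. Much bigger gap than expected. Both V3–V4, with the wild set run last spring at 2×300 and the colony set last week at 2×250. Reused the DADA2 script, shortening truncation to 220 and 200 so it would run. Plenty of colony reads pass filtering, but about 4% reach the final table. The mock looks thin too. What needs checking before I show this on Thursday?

Check merging first, because your truncation has almost certainly removed the overlap. Reads of 220 and 200 total 420 bases, and DADA2 needs 12 to overlap, so nothing longer than 408 can merge. V3–V4 inserts are mostly about 400–430 bases without primers, so you would keep only the shortest. Don't present 600 versus 45 as biology.

To confirm, tabulate reads after filtering, denoising, merging and chimera removal. I'd expect a collapse at mergePairs, with the longer mock members missing. If the loss comes at chimera removal instead, look for untrimmed primers.

Rerun from the raw files, trying the mock and a few samples first. With the usual 341F/805R primers removed by cutadapt, you should have about 233 and 229 bases, so try truncLen=c(228,222). If you remove primers with trimLeft, truncLen includes them, so try c(248,242). Reads shorter than truncLen are discarded, which is probably why the original script failed. If poor tails cost too many reads, relax maxEE to c(2,5). You want most filtered reads merging and all the expected mock members back.

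If the reverse reads are too poor, use forward reads alone for both sets, trimmed to the same start and length. You lose some taxonomic resolution, but it is a sound fallback for Thursday, so start it in parallel today.

Either way, learn errors separately for each run, then combine the tables, remove chimeras and compare at equal read depth. Show rarefaction curves and Shannon diversity alongside richness. A real gap may remain, but say on the slide that origin is confounded with sequencing run. Resequencing a few extracts from each group together can settle that later.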